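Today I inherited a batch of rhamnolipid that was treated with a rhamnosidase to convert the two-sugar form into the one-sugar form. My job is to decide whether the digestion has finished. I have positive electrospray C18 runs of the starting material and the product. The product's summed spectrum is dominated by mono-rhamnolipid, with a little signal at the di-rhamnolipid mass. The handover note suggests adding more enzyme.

I should locate that heavier signal in time before adding any enzyme. The product itself may create it, since mono-rhamnolipids can give weak di-rhamnolipid ions, probably by capturing rhamnose released in the source. A summed spectrum could then make a finished digestion look incomplete indefinitely.

I will plot each product ion alongside its partner 146.0579 Da higher. The starting material tells me where true substrate elutes, normally ahead of the product. Provided the two positions are resolved, a peak at the earlier one means substrate remains. A small trace with precisely the product's apex and profile is a suspected artifact, and I cannot treat it as a surviving parent merely because it is heavier. Accurate mass and sugar-loss fragments would fit either case.

How often sources do this is unknown, so I will inject pure mono-rhamnolipid at the batch's concentration and look for the same ion. If it appears, and the substrate position in my digest is empty, I will record no detectable substrate and skip the extra enzyme.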